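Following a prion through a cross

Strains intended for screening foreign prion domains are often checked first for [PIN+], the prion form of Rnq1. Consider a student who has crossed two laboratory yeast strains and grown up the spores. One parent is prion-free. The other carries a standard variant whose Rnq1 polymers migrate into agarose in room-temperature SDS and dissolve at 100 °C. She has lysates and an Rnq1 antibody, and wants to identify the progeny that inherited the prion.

Most workers would run unheated lysates on an SDS agarose gel and look for a smear, and here that is correct. Scoring boiled lanes for polymers matters with unfamiliar domains, whose amyloids may resist heat or need it to enter the gel. This Rnq1 variant is known to do neither.

Incubate the lysates in 1% SDS at room temperature, run them beside both parents, and probe for Rnq1. A smear indicates inheritance, while monomer alone means that no prion was detected. Collapse on boiling remains a valid confirmation.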